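A microscopist naturally assumes that a protein which fails to stain is gone. Yet the copper pump ATP7A is visible in fibroblasts mainly when packed into the Golgi. A variant can be abundant, scattered and invisible.

BioID, in which an enzyme attaches biotin to nearby proteins, invites a similar error. Some close neighbours remain faint, possibly because they offer few accessible lysines. Each method has an unstated entry condition, and its negatives include everything that fails to meet it.

Exercise

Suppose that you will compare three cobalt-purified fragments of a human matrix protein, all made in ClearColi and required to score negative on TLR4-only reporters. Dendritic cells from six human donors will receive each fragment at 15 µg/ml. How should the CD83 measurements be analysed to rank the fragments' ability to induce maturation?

Solution

The quality check has an entry condition too. As staining requires packing and BioID requires a receptive surface, this assay requires action on TLR4. Other bacterial stimulants, probably lipoproteins here, can pass unnoticed and raise CD83. Even a correct analysis might therefore rank the preparations by contamination.

Treat all three with polymyxin B resin despite their negative scores, since it can strongly reduce this activity. Starting conditions are 1 mg/ml protein, 200 µl of resin per milligram and 8 hours at room temperature. Titrate matched treated and untreated samples on THP-1 reporters supplemented with TLR4, MD2 and CD14, aiming for buffer readings at 15 µg/ml. Unsupplemented cells may respond poorly even when very sensitive to synthetic TLR2 ligands. Only then compare fragments within donors, against an identically processed empty-vector preparation.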